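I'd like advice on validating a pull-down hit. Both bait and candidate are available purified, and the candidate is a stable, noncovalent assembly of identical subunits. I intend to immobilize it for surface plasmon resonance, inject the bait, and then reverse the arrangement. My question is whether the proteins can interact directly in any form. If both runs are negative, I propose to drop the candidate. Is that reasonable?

The detail that matters is the stable assembly, because both arrangements present the candidate with its subunits together. Commercial glutathione S-transferase, a dimer, fails to bind truncated prostacyclin synthase either way round. On the chip, however, it binds after a brief pH pulse halves its signal, probably because a site between subunits is uncovered. This isn't established for other pairs, so check yours as follows.

1. Amine-couple the candidate and an unrelated dimer on adjacent channels. Try gentle activation and low density to encourage tethering by one subunit. Write down both immobilized signals.

2. Inject bait at up to 25 µM, then an unrelated protein separately, with no acidic regeneration. If the bait binds specifically, continue with ordinary analysis.

3. Otherwise, pulse both channels and restore running buffer. An unvalidated place to begin is 10 mM glycine for 30–60 seconds at pH 3, moving toward pH 2 only if required.

4. Check the drop before interpreting anything else. A singly tethered assembly of n subunits should keep 1/n of its signal, and the control dimer should keep half. Any other outcome leaves the test unresolved, so change the coupling or pulse and repeat.

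5. Inject bait again at 0.1–1 µM, increasing if necessary, and match those concentrations with the unrelated protein.

If the drop is right but nothing binds, move the hit down your list without excluding it, since an indirect partner or damaged subunit would look the same. If either control gains comparable binding, call the response nonspecific.

If only bait and candidate gain concentration-dependent binding, keep the hit provisionally. Acid can make proteins sticky, so next test a monomer obtained another way, such as a mutant with verified folding. A negative leaves the hit unconfirmed, because the mutation might have changed the site. If it binds specifically, accept the monomer as a direct partner in vitro.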